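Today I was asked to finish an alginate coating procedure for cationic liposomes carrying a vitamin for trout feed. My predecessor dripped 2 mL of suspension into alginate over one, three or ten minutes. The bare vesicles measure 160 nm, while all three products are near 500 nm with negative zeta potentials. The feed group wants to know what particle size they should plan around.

The shortest addition took a whole minute. That probably lets coated, negative vesicles bind incoming positive ones in every batch, so 500 nm may describe clusters. I won't quote it yet. First I'll make replicates with a four-second addition and a single fast injection into vigorously stirred, surplus alginate, then compare size and polydispersity with dripped and bare samples. Only if the fastest brings no improvement can I dismiss timing. Should aggregates persist, I'll vary alginate in both directions, because too little promotes sticking and more doesn't always help.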